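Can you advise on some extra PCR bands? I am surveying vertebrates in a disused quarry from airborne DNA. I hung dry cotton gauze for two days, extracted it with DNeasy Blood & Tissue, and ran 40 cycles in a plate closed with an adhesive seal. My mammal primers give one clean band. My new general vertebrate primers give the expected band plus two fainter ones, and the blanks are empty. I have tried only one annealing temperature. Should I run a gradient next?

Yes, run the gradient. Extra bands can be a reason to abandon a collector when adhesive plate seals have themselves been exposed to the air and used as the source of the extract. Those bands turn up across primer pairs and resist troubleshooting. Your samples were collected on dry cotton, and the seal only served as a lid. The same extracts also amplify cleanly with your mammal primers, so this calls for ordinary optimisation of a new assay.

Choose three extracts that showed the extra products. Test annealing temperatures from your present setting to about 8°C above it, holding everything else constant. Include a known vertebrate DNA sample and a no-template control. On the gel, pick the highest temperature that retains a strong band of the right length in the field samples.

If faint extras remain, lower the primer concentration or remove a few cycles, changing one thing at a time and checking that weak samples still amplify. Then run all your extracts in triplicate, pool each set and prepare libraries as planned.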